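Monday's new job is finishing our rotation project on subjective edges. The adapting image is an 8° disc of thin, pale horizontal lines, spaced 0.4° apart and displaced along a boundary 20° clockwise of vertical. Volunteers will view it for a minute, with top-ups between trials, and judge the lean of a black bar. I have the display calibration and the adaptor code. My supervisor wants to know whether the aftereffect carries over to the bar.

Above all, I'll keep the stripes behind the bar: same disc, luminances, thickness and 0.4° spacing, still horizontal, but running straight across so no boundary survives. Although volunteers ignore them, their disappearance would weaken the aftereffect. A blank disc, even of equal average luminance, could make real carryover look absent.

For comparison, I'll run that blank disc and a luminance-matched one with short vertical dashes. Each display gets its own unadapted baseline, subtracted from adapted subjective vertical. Support for matching is still thin, so each volunteer's matched-minus-mismatched difference will be my check.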